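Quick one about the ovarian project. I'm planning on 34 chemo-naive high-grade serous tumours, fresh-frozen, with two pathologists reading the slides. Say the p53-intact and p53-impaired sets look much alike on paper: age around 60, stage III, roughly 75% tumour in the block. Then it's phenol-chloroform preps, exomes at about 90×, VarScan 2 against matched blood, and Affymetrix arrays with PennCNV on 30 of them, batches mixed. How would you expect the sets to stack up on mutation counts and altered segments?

The 75% tumour content is the figure I'd look at first, since extra normal DNA in one set could make its genomes look falsely quiet. But yours are matched, and a clonal heterozygous mutation in a diploid region would appear in roughly 34 of 90 reads. Even at 60% purity you'd have about 27, easily called, and the array signal is diluted similarly in both sets. Purity won't drive the comparison.

I'd expect the p53-impaired tumours to have clearly more altered segments and probably more mutations, with greater overlap on that measure. Nearly all high-grade serous tumours are TP53-mutant, so expect few intact cases and a loose estimate of the gap.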